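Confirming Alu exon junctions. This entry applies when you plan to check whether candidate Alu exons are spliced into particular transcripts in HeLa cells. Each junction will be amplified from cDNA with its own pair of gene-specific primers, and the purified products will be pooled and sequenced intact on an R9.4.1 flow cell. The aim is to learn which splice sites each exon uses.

A nanopore ligation library yields reads from molecules whose ends can accept an adapter. Cas9 targeting exploits this by disabling existing ends and cutting new ones. For repeats in amplified human cDNA, doing so with phosphatase alone leaves most pores holding adapter, so those libraries need terminal transferase and ddGTP beforehand, plus protease after the cut to raise yield further. Here the primers select the targets and nothing is cut, so the ordinary preparation applies.

1. Check the products on a gel, because primer dimers and stray products will also take adapters.
2. Pool them in equal molar amounts, so that each junction gets similar coverage.
3. End-repair and dA-tail the pool to make its ends ready for ligation. Leave out ddGTP blocking, which would disable the very ends you need.
4. Ligate the adapters. There is no Cas9 to digest, so no protease is required.
5. Clean up with Short Fragment Buffer to retain small amplicons, and load the pool as a standard amplicon library.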